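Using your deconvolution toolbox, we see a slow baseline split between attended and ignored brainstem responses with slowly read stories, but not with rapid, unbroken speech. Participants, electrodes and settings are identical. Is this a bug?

Probably not. My best bet is that slow cortical activity is leaking into the brainstem estimate. Slowly read stories have long pauses, which evoke large, attention-sensitive cortical responses when speech stops and resumes. Deconvolution smears these into a slow shift across zero lag, so identical brainstem responses can sit on different baselines. Rapid, unbroken speech has no such gaps.

Look at the response from about −500 to 500 ms. If the split is already present before zero and runs smoothly beneath wave V, it isn't a change in brainstem gain. Check also that identical passages were both attended and ignored, since different stories can produce a split without attention, even with one narrator.

To remove it, zero the EEG wherever either talker pauses for about half a second or more, even if the other is speaking. Preserve the timing and deconvolve both streams from that same masked EEG. Note the fraction zeroed, since heavy masking can shrink responses. The best cutoff is uncertain, so average the unmasked 1 to 20 Hz EEG around pauses of different lengths to see which evoke responses. If the split survives, extending the mask over the onset response may help.

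Apply the same causal, first-order high-pass at about 30 Hz to all conditions before masking, but don't rely on filtering alone. Subtracting the prestimulus mean fixes an offset but not a tilt. Once baselines agree, measure wave V from peak to following trough. If you want to keep the slow activity, fit both talkers jointly with long lags and add envelope, phrase-onset and phrase-offset regressors. For new recordings, shortening pauses to about 300 ms may help, but recheck the baseline, since 500 ms is still long enough to cause this.

To rule out the software, simulate EEG using one short kernel for both slow stories and run it through. A split there points to processing, so check zero padding, mean removal and regularization, and send us that example if it persists.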